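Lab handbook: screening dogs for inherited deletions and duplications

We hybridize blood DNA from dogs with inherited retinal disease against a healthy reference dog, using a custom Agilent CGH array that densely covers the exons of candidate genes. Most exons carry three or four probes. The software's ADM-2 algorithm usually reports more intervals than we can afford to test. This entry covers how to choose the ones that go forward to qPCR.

Most newcomers raise the threshold from 6 to 8. This can discard half the real variants, because scores grow with the square root of probe count, letting long, shallow artifacts outrank single-exon changes.

1. Aim for a derivative log ratio spread of 0.2 or less, and repeat arrays reaching 0.3, since noisy calls reproduce poorly.
2. Use threshold 6 with centralization and GC correction. Disable Fuzzy Zero, which also removes real calls.
3. Accept intervals with two or more probes and an absolute mean log2 ratio above 0.3, so that short events survive.
4. Require a third of the probes (two in three-probe calls) to reach +0.5 for gains or −0.8 for losses. This matters most, because real single-copy changes approach +0.58 or −1 and artifacts seldom do.
5. Have two people inspect every profile, including uncalled targets, because software overlooks variants.
6. Confirm by qPCR, since convincing calls can fail.

These cutoffs have limited validation, so check them against small known canine variants. Never apply them to tumours or mosaics, whose real shifts are shallow.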